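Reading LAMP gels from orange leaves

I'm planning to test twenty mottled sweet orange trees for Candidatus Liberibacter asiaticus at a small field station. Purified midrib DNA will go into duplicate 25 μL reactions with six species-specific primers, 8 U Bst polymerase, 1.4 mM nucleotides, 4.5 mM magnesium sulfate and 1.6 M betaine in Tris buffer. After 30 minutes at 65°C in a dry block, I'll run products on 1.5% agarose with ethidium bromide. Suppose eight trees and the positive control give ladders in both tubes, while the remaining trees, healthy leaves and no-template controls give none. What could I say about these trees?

I wonder first whether the dry block heated well enough. Bst works over several degrees around this setting, and 25 μL warms quickly. With a working positive control and matching duplicates, uneven heating is an implausible explanation for the pattern.

Could the ladders be carryover or primer artefacts? A gel does not establish sequence, but either problem should tend to produce discordant duplicates or ladders in the healthy and no-template controls. Eight concordant pairs with clean controls point to real target.

The negatives are less conclusive. The bacterium is unevenly distributed within a tree, and an individual extract can be inhibitory. Purified DNA from mottled midribs is a good sample, though, so this limits what a negative proves without undermining the run.

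I would report that L. asiaticus DNA was detected in eight of the twenty mottled trees, and regard those eight as infected, consistent with huanglongbing. In the other twelve it was not detected in the leaves sampled. Their mottling may have another cause, and I would resample if it persists. The 40% figure describes these selected trees, not the whole orchard.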